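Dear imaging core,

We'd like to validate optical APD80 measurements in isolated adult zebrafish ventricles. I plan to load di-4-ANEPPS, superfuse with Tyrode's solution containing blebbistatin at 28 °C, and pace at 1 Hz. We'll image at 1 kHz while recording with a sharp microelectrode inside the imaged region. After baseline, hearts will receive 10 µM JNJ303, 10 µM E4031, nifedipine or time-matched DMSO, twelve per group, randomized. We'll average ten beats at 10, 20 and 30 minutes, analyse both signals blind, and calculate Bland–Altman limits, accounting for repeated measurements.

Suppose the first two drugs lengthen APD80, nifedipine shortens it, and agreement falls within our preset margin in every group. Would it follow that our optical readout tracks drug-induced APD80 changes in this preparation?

The claim here is that two readouts of the same tissue agree, so we should look for anything that could make them agree falsely. Di-4-ANEPPS can alter electrophysiology and cause photodamage, and blebbistatin can become toxic under blue light. Those effects could shift the true action potential, but the electrode would record that shift too, and time-matched DMSO hearts would reveal drift. They limit extrapolation to unstained, contracting hearts, which you are not proposing.

Could the compounds affect the light directly? Blebbistatin fluoresces and can precipitate, while nifedipine is light-sensitive. A steady background changes fractional amplitude without changing a normalized duration, whereas a changing background or residual motion could distort repolarization. The electrode does not share those optical artefacts, however, so meaningful distortion should appear as disagreement. Nifedipine breakdown would weaken its effect, yet in the outcome we are considering it has shortened APD80.

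We might also question the pharmacology. The slow delayed rectifier's contribution in zebrafish is uncertain, and at 10 µM neither blocker should be assumed perfectly selective. That would matter if we were attributing prolongation to particular channels. Here the drugs only need to move the duration, and the electrode confirms that they did. Strong E4031 block could disrupt capture at 1 Hz and spoil beat averaging, but that would be evident in the electrical traces.

Finally, the camera averages many cells while the electrode samples one. Recording inside the imaged region limits that mismatch, and the preset margin tests whether the remainder matters. Sampling at 1 kHz is ample for action potentials lasting roughly a few hundred milliseconds. Agreement within every group also prevents opposite biases from cancelling in a pooled analysis.

I would go ahead as planned. With those results, I would be quite confident that the optical readout tracks drug-induced APD80 lengthening and shortening in this preparation, within your margin and over the range tested. The risk of false agreement is low because the simultaneous reference works by a different physical principle.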